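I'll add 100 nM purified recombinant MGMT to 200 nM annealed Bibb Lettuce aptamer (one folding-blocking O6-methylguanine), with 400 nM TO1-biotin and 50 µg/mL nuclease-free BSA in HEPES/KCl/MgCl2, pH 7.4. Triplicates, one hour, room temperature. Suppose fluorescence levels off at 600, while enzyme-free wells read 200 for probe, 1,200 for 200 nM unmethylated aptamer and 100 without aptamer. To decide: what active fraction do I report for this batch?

MGMT accepts one methyl group and is then spent, so with probe in excess, the plateau counts active enzyme molecules. Each repaired aptamer goes from the dim, methylated signal to the unmethylated signal.

Could another repair enzyme or a nuclease be raising the fluorescence? That would be a consideration in a lysate, but these wells contain purified MGMT, defined buffer and nuclease-free BSA. There is no likely source of enough contaminating activity, and cutting the aptamer would tend to destroy its signal. The rise can be assigned to MGMT.

Complete repair would add 1,200 − 200 = 1,000 units, and the observed rise is 600 − 200 = 400 units. The no-aptamer blank of 100 cancels in both differences. The repaired fraction is therefore 0.40, which corresponds to 80 nM of the 200 nM probe. With 120 nM left unrepaired, substrate did not limit the reaction.

Dividing 80 nM by the 100 nM enzyme added gives 0.80. Report the batch as about 80% active, with the spread from the triplicates.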